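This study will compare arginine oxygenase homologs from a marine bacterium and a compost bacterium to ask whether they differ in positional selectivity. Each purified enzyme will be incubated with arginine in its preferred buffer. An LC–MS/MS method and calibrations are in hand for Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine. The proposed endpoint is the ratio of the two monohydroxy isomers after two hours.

We will interpret that ratio only after testing its stability in the absence of protein. Dihydroxyarginine can revert chemically to monohydroxy forms, so a homolog that merely makes more of it could appear less selective. Buffer-only incubations produce none and cannot control for this.

For each homolog, quenched and deproteinized samples will receive an internal standard and be injected promptly on a fixed schedule. The key analysis will repeat those injections after 3, 24 and 168 hours at room temperature. Any isomer that accumulates while dihydroxyarginine disappears will be classed as having a nonenzymatic source.

Because little is known about the rate, we will fit the dihydroxy concentration to D(t) = D₀exp(−kt) separately for each buffer. The yield f will be the isomer's increase divided by the decrease in D. We will report f·k·∫D dt, taken from reaction start to first injection, beside each fresh measurement as its approximate breakdown contribution, noting that quenching may alter decay.

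We will claim different selectivity only if the difference clearly exceeds these contributions and persists in early samples, before dihydroxyarginine builds up.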